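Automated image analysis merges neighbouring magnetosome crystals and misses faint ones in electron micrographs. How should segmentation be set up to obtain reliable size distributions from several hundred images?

I'd train a StarDist model, which suits touching, convex crystals and avoids the single threshold that probably causes both errors.

- Use original images at one magnification, ideally with at least 20 pixels across each crystal. Correct uneven background, normalise intensity and keep smoothing to about one pixel.
- Label every crystal in 20 to 30 varied crops, including faint and crowded ones, since unlabelled crystals are learned as background. Augment with rotations and contrast changes.
- Tune the probability threshold on separate images, lowering it until faint crystals appear without background detections.
- Exclude edge-cut and truly overlapping crystals, and keep the minimum size low enough to retain immature ones.
- Test against about 300 hand-outlined crystals from unseen images, comparing misses, merges and diameters by size class. Then freeze the settings and run the batch, saving overlays for spot checks.

If contrast is fairly even, Fiji may suffice. Use a local threshold with a window two to three crystal diameters wide, followed by distance-transform watershed. If faint crystals still vanish, replace the threshold with an ilastik pixel classifier.

Report distributions per independent culture, since crystals from one preparation are not biological replicates. A plot of length against width quickly exposes remaining merges, which cluster at normal width and double length.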